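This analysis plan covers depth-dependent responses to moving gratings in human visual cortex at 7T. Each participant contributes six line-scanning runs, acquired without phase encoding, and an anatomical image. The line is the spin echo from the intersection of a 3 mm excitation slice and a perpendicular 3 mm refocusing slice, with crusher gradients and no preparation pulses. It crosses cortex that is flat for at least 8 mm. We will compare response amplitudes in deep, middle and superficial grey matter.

We will use the prescribed geometry and report a nominal 3 mm line. A line can greatly exceed its prescription when it is the gap between thick saturation slabs, whose gradual edges leave neighbouring tissue contributing signal. Here, two thin intersecting slices select the line, so there are no slabs and no gap to calibrate. After the routine check of the line's profile and placement, we will assign readout samples to three depth bins, estimate percentage signal change in each, and compare the bins within participants.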